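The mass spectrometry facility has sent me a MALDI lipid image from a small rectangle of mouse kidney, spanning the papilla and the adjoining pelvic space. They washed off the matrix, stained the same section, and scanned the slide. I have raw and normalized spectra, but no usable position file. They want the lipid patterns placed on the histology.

The rectangle includes pelvic space, so some spectra come from matrix on bare slide. Those pixels ought to land on emptiness, and the papilla ought to avoid it. Mutual information (MI) knows neither fact, whichever instrument supplies the labels. Even with background as its own class, it may prefer a window at the kidney's edge where a lipid cluster sits neatly on glass.

I'll identify empty pixels from summed tissue lipid peaks before normalization, which can inflate weak signals. For the histology, I'll mark near-white pixels after glass correction. Then I'll bring both to one pixel size and cluster their foregrounds separately.

I'll rank placements by restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), beginning with α = 0.25. MI counts all labels, b is the proportion empty in both images, and m is the proportion empty in one alone. All logarithms share a base, and b = 0 makes the last term zero. This tolerates a little tissue loss and lets lipid classes pair with any stain class.

I'm borrowing these settings from infrared work, so I'll vary α and cluster counts, check that m stays low, and compare internal anatomy.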